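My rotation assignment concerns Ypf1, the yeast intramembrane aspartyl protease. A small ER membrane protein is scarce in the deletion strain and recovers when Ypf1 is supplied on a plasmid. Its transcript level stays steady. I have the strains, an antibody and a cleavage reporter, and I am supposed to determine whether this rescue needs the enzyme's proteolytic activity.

What would failed rescue by an aspartate mutant tell me? Only that the residue matters, since either catalytic aspartate could also hold and protect an uncut partner. Beside both aspartate mutants, I'll therefore test a PAL-motif mutant that retains them, after verifying normal levels, ER localization and no reporter cleavage. I'll measure binding by co-immunoprecipitation, corrected for target recovery. Rescue by the PAL mutant would show that proteolysis is unnecessary. The precedent is just one protein pair, though, and my PAL mutation might disrupt binding. Failed rescue favors proteolysis only if the inactive mutants still bind.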